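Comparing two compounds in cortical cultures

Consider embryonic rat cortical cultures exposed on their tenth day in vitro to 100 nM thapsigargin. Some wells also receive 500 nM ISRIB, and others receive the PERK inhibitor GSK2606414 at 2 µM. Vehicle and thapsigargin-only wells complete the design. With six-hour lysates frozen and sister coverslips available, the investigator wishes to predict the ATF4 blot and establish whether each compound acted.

Although both compounds oppose the same pathway, they are not interchangeable. Expect a faint ATF4 band with PERK inhibition and a nearly full one with ISRIB, yet partial recovery of neuronal translation with either. The blot alone would wrongly mark ISRIB as inactive.

Translation must therefore be measured directly. After five hours of treatment, label coverslips for 30 minutes with 50 µM homopropargylglycine in methionine-free medium, and quantify the click chemistry signal per neuron against a cycloheximide control. Because glial ATF4 remains sensitive to ISRIB, measure background-subtracted nuclear ATF4 in MAP2-positive and MAP2-negative cells near 6 and 24 hours. Confirm that the stock suppresses ATF4 in HEK293 cells, and that CHOP and heme oxygenase 1 persist in the cortical cultures.

For every output, compute (stressed − stressed with drug)/(stressed − vehicle). An intermediate value for translation with a value near zero for ATF4 indicates selective activity.

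This separation is unexplained, rests on little evidence, and is not seen consistently across laboratories. Investigators should test it in their own preparations.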